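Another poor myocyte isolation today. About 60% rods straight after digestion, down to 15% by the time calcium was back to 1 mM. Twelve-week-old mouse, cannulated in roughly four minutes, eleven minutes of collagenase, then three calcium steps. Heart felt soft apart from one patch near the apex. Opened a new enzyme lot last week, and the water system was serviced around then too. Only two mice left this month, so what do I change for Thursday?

I'd suspect overdigestion by the new lot, leaving cells calcium intolerant. Use the old lot if any remains. Otherwise, match its activity units and stop once the heart softens, checking from eight minutes. Make all buffers with bottled ultrapure water too, which removes that suspect without costing a mouse.

The firm patch suggests poor local perfusion, so purge bubbles, keep the cannula above the valve, aim to cannulate within three minutes, and discard firm tissue.

Stop digestion with serum, triturate gently, and use five calcium steps (0.06, 0.12, 0.25, 0.5 and 1 mM), four minutes apart. Take a spare aliquot through the steps in house-water buffer. If only that crashes, blame the water. If both crash, borrow proven enzyme or cut yours by a quarter for the last mouse.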